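Staining for CD115 is meant to pick out macrophages among immune cells washed from a mouse's abdomen. I read that apparent dendritic cells carry this surface protein too, swelling the macrophage count unless a second stain, RELMα, divides the mixed group.

Likewise, a fluorescent reporter makes neutrophils brighter than monocytes in healthy mice, but these white cells glow about equally in a spleen with established Listeria infection. Each label is trusted somewhere it no longer discriminates.

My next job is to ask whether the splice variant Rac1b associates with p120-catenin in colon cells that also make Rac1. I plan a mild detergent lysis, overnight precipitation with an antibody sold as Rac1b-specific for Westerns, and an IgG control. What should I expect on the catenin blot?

I too am moving a selector beyond where it was proved, so it may gather more than its name promises. My antibody corresponds to CD115, native lysate to the infected spleen, and Rac1 to the miscounted cells. I could get a catenin band and clean IgG even if only Rac1 carries catenin.

For this antibody that is only a suspicion, but a blot-specific anti-PKM2 can precipitate its sister PKM1, plus IP3 receptors, from cells lacking PKM2. I will therefore probe input, IgG and IP lanes for Rac1 as well, and repeat the pulldown in cells lacking only Rac1b. If recovery depends on Rac1b, catenin should leave that pulldown while remaining in the input. If Rac1 and catenin both persist above IgG, I will report the isoform as unresolved.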